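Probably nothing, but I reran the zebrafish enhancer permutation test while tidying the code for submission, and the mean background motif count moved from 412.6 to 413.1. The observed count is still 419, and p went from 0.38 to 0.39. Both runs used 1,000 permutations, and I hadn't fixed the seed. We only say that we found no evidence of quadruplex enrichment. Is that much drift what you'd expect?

Yes, that is ordinary sampling noise, and your conclusion stands. With 1,000 permutations and p near 0.38, the Monte Carlo standard error on p is about 0.015, so a change of 0.01 is well within expectation. Your numbers also suggest a background standard deviation of roughly 20 motifs, which means two runs would typically give means differing by a little under one motif. Yours differ by 0.5.

Fix the seed, run it once more and report that run, making sure the manuscript matches the deposited code. A thousand permutations is plenty this far from significance. Give the observed count, the background mean and its central 95% range, the number of permutations and p to two decimal places. "No evidence of quadruplex enrichment" is the right wording.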